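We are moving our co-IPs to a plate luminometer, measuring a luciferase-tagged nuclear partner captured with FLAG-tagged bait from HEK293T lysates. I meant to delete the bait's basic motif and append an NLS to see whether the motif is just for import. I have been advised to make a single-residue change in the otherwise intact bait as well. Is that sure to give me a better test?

Yes, it is a better test, provided the mutant is well expressed and nuclear. Without it, a restored signal could persuade you to dismiss an important motif. Overexpressed, tagged Arabidopsis VIN3 and VAL1 show this in HEK293T cells. An appended NLS rescues the deletion's co-IP, while a one-residue mutant can reach the nucleus and bring down little or no partner. Reading the captured material by luminescence does not remove that ambiguity. A decisive answer for your own pair is not guaranteed, however.

Target residue three of the four-residue NLS core, which importin needs least. Use alanine and, separately, the corresponding residue from a poorly associating nuclear paralog if you have one. Append no NLS. Check the cells by microscopy, and switch substitutions if import fails. Put wild type, deletion, rescued deletion, point mutants and tag alone on one plate with matched inputs.

Should the mutants give normal signals, write that the binding role remains undetermined. Should a nuclear mutant lose signal, localization is not the whole explanation, and your next experiment is a direct binding assay.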